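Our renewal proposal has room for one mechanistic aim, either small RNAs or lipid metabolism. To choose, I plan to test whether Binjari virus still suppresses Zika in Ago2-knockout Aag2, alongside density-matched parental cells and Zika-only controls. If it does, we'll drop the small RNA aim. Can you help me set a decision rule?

Make cell health the first condition of that rule. Compare Binjari-only with uninfected triplicates in each line, using MTT and microscopy at challenge and harvest. Acute Binjari infection removes over half the knockout's viability, which your planned controls cannot detect. That loss may itself suppress Zika, concealing a real need for Ago2. Count continued suppression against Ago2 only if both lines remain comparably healthy, even with both viruses, and hold similar intracellular Binjari loads. Otherwise, present exclusion data from the parental cells, keep Ago2 as a candidate and choose your aim on other evidence.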